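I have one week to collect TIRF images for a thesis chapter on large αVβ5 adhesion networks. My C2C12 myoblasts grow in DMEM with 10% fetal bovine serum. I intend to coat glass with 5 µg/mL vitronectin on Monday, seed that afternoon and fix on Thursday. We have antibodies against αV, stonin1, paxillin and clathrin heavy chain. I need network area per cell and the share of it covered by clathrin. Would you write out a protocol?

Seed on fibrillar collagen I for a Thursday fixation. Vitronectin binds αVβ5, but it gives focal adhesions at one day, small reticular adhesions around four, and large networks only by about ten. Collagen fibrils give networks within one to three days. Nobody has resolved why, so keep the serum and do not substitute a dilute acidic collagen coat.

1. Chill the coverslips and all reagents.
2. Working on ice, mix eight volumes of rat-tail collagen I (3–4 mg/mL) with one volume of 10× DMEM.
3. Add one volume of 10× reconstitution buffer to reach about 26 mM sodium bicarbonate and 20 mM HEPES. Confirm a pH near 7.4.
4. Centrifuge for 3 minutes at 9,000 g and 4 °C.
5. Spread a very thin film with a pipette tip, since TIRF penetrates only about 100–200 nm.
6. Rest the coverslips on ice for 5 minutes, then incubate for 30 minutes at 37 °C in 5% CO₂.
7. Keep them wet, rinse gently with medium if you wish, and seed. Fix after 48–72 hours.
8. Stain αV, stonin1, paxillin and clathrin, using parallel coverslips for paxillin if channels are limited. Networks are interconnected, positive for αV and stonin1, and negative for paxillin. Integrin alone would include focal adhesions.
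9. Segment networks from αV and stonin1, and record their area per cell. Most of that area lacks clathrin, so clathrin cannot supply the outline.
10. Calculate coverage as clathrin-positive area inside the outline divided by total network area.

Include Matrigel, which suppresses networks but spares coated pits. If you can deplete β5, stonin1 should become diffuse.

Collagen's head start is supported by representative images only. Check it by fixing spare coverslips of both coatings at 24, 48 and 72 hours and counting the proportion of cells with networks.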